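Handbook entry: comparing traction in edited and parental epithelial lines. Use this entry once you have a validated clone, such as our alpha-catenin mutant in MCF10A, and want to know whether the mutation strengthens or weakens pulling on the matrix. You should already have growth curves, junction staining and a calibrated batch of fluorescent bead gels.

1. Grow each line to both about 80% coverage and complete closure. Parental traction can be almost three times higher before closure, so an unchanging mutant may rank lower in one state and higher in the other. One matched coverage cannot reveal this. The evidence is too limited to assume it in your line.
2. Adjust seeding so that all four conditions are imaged together, which keeps culture age equal. Start with two gels each in three independent experiments.
3. Measure root mean square traction under cells only, with fixed settings, since bare gel dilutes the value. Keep fields with gaps separate from closed ones, because pooling can cancel opposite effects.
4. Average by gel, then experiment, since fields are not independent. Subtract ln(mutant/parental) at 80% from its value at closure, and report a confidence interval across experiments.
5. Graph absolute traction against coverage to find which line changes, and against density to assess crowding. If only the parental line falls, report that the mutant lacks that fall, provided its flat response is precisely estimated and above noise.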